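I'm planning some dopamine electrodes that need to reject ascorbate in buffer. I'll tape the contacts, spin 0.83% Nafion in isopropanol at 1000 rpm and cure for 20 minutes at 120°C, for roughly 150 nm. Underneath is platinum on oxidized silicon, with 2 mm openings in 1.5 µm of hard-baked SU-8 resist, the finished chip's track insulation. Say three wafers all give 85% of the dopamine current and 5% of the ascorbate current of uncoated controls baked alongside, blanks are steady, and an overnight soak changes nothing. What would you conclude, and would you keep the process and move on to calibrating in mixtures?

Retaining 85% of the dopamine current and 5% of the ascorbate current amounts to a seventeenfold gain in selectivity over bare platinum. That is the behaviour expected of Nafion near neutral pH, where its fixed sulfonate groups admit cationic dopamine and repel anionic ascorbate. Simple blockage or lost electrode area would suppress both signals to similar degrees.

If these results were to conceal a bad process, the most plausible cause would be spinning a 150 nm film over a step ten times as high. The coating could pool or thin at the rim of each opening. However, the openings are 2 mm across and only 1.5 µm deep, so almost all of the platinum is a flat floor far from any edge. The ascorbate result also limits the damage, since exposed metal much beyond a twentieth of the area would pass more current than is observed. The true thickness may differ from the nominal value, but the required function has been measured directly on three wafers.

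Harm to the insulation is the next candidate, because the resist stays on the finished chip. Isopropanol can attack ordinary positive resists, but hard-baked SU-8 is a crosslinked epoxy that tolerates both this solvent and 20 minutes at 120°C. Exposed tracks are therefore unlikely, in agreement with the steady blanks. Any effect of heating on the platinum is shared by the controls baked alongside, and the tape keeps Nafion off the contacts. Early lifting or dissolution of the film should have raised the ascorbate current after the overnight soak, and it did not.

What separate solutions cannot establish is whether the two responses add. Ascorbate can reduce oxidized dopamine back to dopamine and inflate its signal. Excluding ascorbate from the film should lessen this, and calibration in mixtures is exactly the experiment that measures what remains.

On the stated results, the coating is reproducibly charge-selective and stable in buffer at least overnight. Keep the process unchanged and move on to calibrating in mixtures.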